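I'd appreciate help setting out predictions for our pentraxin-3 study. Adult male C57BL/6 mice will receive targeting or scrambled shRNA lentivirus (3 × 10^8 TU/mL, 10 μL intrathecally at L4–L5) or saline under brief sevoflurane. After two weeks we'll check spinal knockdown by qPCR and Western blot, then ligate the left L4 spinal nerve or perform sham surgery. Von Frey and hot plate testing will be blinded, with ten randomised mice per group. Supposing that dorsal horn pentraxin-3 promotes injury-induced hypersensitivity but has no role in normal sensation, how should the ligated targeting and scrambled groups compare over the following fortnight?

I start with what separates the two ligated groups. Both receive anaesthesia, lumbar puncture, virus and nerve injury, so inflammation from the vector should largely cancel, even though pentraxin-3 is itself inflammation-responsive. The scrambled-versus-saline comparison will reveal any residual effect. Sequence-specific toxicity would not cancel, but enough to blunt withdrawal should also show in baseline or sham responses.

Could the virus silence pentraxin-3 in the brain? Ten microlitres is appreciable against roughly 40 µL of mouse cerebrospinal fluid, so some will travel rostrally. However, only about three million transducing units are delivered, and lentivirus penetrates tissue poorly and does not replicate. Substantial knockdown in brain pain circuits is therefore unlikely. Nearby dorsal root ganglia are more plausibly exposed and worth sampling, but that affects anatomical attribution rather than the predicted direction.

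I also consider whether knockdown measured before surgery will persist once injury induces the gene. Integrated shRNA should keep working throughout the fortnight, although suppression will be partial, so I would confirm it in ipsilateral dorsal horn at the end.

Given confirmed knockdown, I expect equal baselines followed by less hypersensitivity in the targeting group. Scrambled mice should develop lower left-paw von Frey thresholds and shorter hot plate latencies within about three days, persisting through day fourteen and resembling ligated saline mice. Targeting mice should retain higher thresholds and longer latencies, probably without fully reaching sham values. Shams should remain near baseline, and von Frey should separate the groups more clearly because the injury is unilateral.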